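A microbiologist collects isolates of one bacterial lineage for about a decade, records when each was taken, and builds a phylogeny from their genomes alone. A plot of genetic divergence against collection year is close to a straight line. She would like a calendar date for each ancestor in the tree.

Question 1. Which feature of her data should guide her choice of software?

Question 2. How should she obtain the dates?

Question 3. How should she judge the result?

Answer 1. She has no outgroup, so her root is unknown. TreeTime and rtt would select one by root-to-tip regression, which disregards common descent and can choose wrongly however straight the plot looks. Branch durations then disagree with their mutation counts. Under simple strict-clock conditions, something like one such analysis in three or four fails diagnostics, although the same programs rarely fail given the correct root. Other conditions may behave differently.

Answer 2. She should let BactDating, treedater or LSD find the root and node dates in a single fit, which makes failures uncommon. For example, she can multiply per-site branch lengths by alignment length and run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.

Answer 3. She should use DiagnoDating to ask whether branch lengths simulated from the dated tree resemble hers, and whether residuals look standard normal. Residuals must come from posterior trees, because a point estimate makes their spread too narrow. If a regression-rooted fit fails, the root is the first suspect. If a joint fit fails too, she should consider variable rates, recombination, population structure or weak temporal signal. Passing cannot establish that the dates are true.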